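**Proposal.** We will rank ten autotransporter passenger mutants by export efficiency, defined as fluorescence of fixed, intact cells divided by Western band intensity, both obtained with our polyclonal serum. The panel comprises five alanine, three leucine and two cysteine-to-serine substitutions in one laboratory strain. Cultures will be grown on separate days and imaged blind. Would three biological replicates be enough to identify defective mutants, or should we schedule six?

**Review.** Your numerator depends on access to a folded molecule, whereas your denominator is measured after unfolding. Anything that shelters binding sites will depress such a ratio, and will do so in every repeat. Nanoparticle chemists see a related effect when a ligand binds its protein poorly despite being present on the particle, probably because it is sunk among the coating's polymer chains.

A mutant whose own fold sheltered its epitopes would score near zero here. Six replicates would merely narrow the error bars around a false export defect.

This can happen with just one substitution: polyclonal staining vanishes although the passenger is exported, functional and normal on blots. Conformational masking is the inferred explanation. I would start with three replicates and spend the remaining time testing dark mutants by other means. Schedule a pilot with 20 µg/mL proteinase K and 10^9 unfixed cells/mL at 37°C, to find a time that removes wild-type passenger without touching a protease-sensitive periplasmic control. Then blot each dark mutant with and without shaving, and stain a version tagged away from its substitution. Remove from the ranking any that either test shows to be exposed, and report them as exported but not detected by this serum.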